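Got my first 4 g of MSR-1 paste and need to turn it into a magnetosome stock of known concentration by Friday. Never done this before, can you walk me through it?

Lyse the cells, wash magnetically and quantify by iron, allowing two days. Resuspend the paste in 40 mL of cold 50 mM HEPES, 4 mM EDTA, pH 7.4, and French press three times at about 18,000 psi. Alternatively, sonicate in pulses on ice for 20 minutes. Count cells microscopically before and after, aiming for 99% lysis, since unbroken cells follow the magnet and inflate the iron reading.

Stand the tube against a neodymium magnet at 4 °C for an hour or overnight, then pipette off the liquid. Wash eight to ten times in 10 mM HEPES and resuspend in 2 mL. If you still see cells, lyse and wash again.

Digest three 10 µL aliquots in hot concentrated HCl, vortexing before each because magnetosomes settle quickly. Dilute and assay with ferrozine, ascorbate and acetate buffer against iron standards, or use ICP-OES. Label in mg Fe/mL and refrigerate, ideally under nitrogen. Don't freeze it.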